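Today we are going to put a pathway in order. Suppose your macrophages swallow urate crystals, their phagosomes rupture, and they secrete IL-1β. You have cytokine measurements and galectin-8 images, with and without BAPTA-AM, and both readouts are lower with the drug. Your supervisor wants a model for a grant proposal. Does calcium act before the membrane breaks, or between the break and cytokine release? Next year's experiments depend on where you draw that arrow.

To place the arrow, you must know whether the membranes still broke, and these images cannot tell you. Galectin-8 binds sugars without calcium, yet its recruitment inside cells can depend on calcium escaping at the wound. Capture that calcium quickly and a ruptured phagosome may stay dark. You could spend a year studying protection that never happened.

So add galectin-3, which still arrives under chelation. Set up vehicle, BAPTA-AM and the slower EGTA-AM at matching chelator concentrations, each with and without a nonsaturating crystal dose. Find galectin-3-positive phagosomes independently of the galectin-8 channel. For each treatment, take the mean count per cell with crystals minus the mean without, and compare treatments within each independent repeat. Keep galectin-8 as its own result.

If galectin-3 holds or climbs, extensive rupture persists, and you should investigate a later or parallel step. If both galectins drop, test protection with preloaded dextran, which also reveals smaller leaks that galectin-3 misses.

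This dependence is unproven for crystals, so your co-stain matters. Chelators can have other effects too, so draw the arrow in pencil.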